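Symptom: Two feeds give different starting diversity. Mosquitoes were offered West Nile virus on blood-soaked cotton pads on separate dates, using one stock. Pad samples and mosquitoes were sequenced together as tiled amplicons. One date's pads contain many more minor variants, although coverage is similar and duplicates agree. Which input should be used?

Likely cause: One blood batch may have damaged the RNA, creating false G>U calls that inflate both duplicates. Oxidation is suspected but unproven.

Check: At matched depth, compare all twelve substitution types across pads and mosquitoes in genome orientation, separating G>U from C>A. For each X>Y, divide Y bases at consensus X sites by total depth there. Look for rare, scattered G>U enriched only in the variant-rich pads.

Remedy: If you find it, use the unaffected feed or sequence the stock. If spectra match, leave G>U in and investigate other causes.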